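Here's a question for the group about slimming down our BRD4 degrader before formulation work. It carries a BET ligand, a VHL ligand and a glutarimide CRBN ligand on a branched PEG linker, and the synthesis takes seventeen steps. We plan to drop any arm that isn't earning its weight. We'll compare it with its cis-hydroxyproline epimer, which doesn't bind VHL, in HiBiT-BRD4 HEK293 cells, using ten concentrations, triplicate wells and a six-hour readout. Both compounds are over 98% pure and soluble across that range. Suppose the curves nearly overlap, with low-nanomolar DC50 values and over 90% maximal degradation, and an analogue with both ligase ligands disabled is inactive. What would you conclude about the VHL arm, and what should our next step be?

The comparison isolates VHL only if both compounds reach the same free concentration inside the cell. Do we know that they do? Purity and solubility describe what is in the medium. Inverting a stereocentre can alter folding and internal hydrogen bonding, and for a molecule this large, that could change entry or efflux appreciably.

This matters because the epimer still has a working CRBN arm. If more of it gets in, the extra exposure could make up for losing VHL, and the curves would overlap even though VHL does much of the parent's work. I can't tell from these facts whether exposure differs, or in which direction, but the risk is enough to undermine the comparison. The inactive double control shows only that some ligase is needed.

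Another disabled analogue would bring its own unknown permeability. The cleaner test keeps the molecule fixed and takes away the ligase.

I would call the VHL contribution unresolved and keep the arm for now. Next, run the unchanged parent in matched wild-type and VHL-knockout cells, comparing potency and degradation rate. Include the epimer in the knockout, where any advantage over the parent cannot come from VHL. I am confident the present curves don't justify cutting, but can't predict the size of the shift.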